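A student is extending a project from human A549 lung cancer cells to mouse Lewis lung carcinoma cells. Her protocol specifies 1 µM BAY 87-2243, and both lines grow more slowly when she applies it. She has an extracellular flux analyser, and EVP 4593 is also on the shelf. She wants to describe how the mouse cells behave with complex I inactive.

**1. Can she keep the existing concentration?**

She cannot justify it yet, because growth can slow even far below the respiratory IC50. A mouse line may require about twenty times the human dose of BAY 87-2243, although EVP 4593 may need only doubling. Those patterns come from very few lines, so her own cells must decide.

**2. Which measurement should set the dose?**

She should use maximal respiration, which can persist after basal respiration disappears. Across a series reaching at least 20 µM, she injects inhibitor, oligomycin, separately titrated FCCP, and rotenone with antimycin A. Residual capacity is (FCCP rate − rotenone/antimycin rate) in treated wells divided by that quantity in vehicle wells. She adopts the lowest concentration with a residual close to zero.

**3. If she needs 20 µM, is that too high to be specific?**

The number cannot answer that. She should expose parental and isogenic NDUFS3 knockout cells for 72 hours with pyruvate and uridine, then calculate 100 × (1 − treated fold growth / vehicle fold growth) for each. Inhibition confined to parental cells supports specificity, while inhibition of knockouts reveals off-target action.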